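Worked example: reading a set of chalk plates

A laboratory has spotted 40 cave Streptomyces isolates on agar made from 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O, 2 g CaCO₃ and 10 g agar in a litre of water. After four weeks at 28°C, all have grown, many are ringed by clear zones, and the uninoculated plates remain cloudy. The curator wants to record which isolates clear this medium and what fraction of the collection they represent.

Halo counts can seriously understate dissolution by cave Streptomyces when every plate contains glucose. Sugar promotes clearing on dilute nutrient agar but can suppress it on a minimal base, so negatives from such screens need retesting without it. The recipe here is already a minimal medium with no added sugar. Glucose suppression cannot account for any missing halo, and the plates can be read in the ordinary way.

1. Inspect the controls. Their continued cloudiness shows that incubation alone did not clear the carbonate.
2. Record growth for each isolate in its own column. All 40 grew, so none of the blank results reflects a failed inoculation.
3. Hold each plate beside a control under the same lighting. Score an isolate as positive when the agar around its colony has become clear.
4. Divide the number of positive isolates by 40, and multiply by 100 if a percentage is wanted. No adjustment is needed.
5. Enter the other isolates as showing no detectable dissolution on sugar-free minimal CaCO₃ agar after four weeks at 28°C.
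6. Attach the recipe to the record and identify L-asparagine as the nitrogen source. This helps later comparisons, because media made with ammonium salts can acidify during growth.

The resulting fraction answers the curator's question, which concerns this medium, and no further plates are required. It should retain that label when quoted, since an isolate that is inactive here might dissolve carbonate under other conditions.

The usual limits of a plate assay apply. A clear zone demonstrates an ability expressed in culture and does not establish that the organism dissolves rock underground. Neither does it show that the cells obtain carbon from the mineral, because both agar and asparagine contain carbon. Within those limits, the curator can enter the results as they stand.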